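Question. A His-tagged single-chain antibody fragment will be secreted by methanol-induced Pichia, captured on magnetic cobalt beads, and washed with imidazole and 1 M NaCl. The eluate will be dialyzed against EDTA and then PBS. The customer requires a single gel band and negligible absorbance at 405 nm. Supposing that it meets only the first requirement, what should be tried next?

Model answer. Leached cobalt is an unlikely culprit after dialysis against EDTA. More telling is a signal that adds no band yet persists through washing and dialysis. This suggests a nonprotein substance attached to the product, which would follow it however often those steps were repeated.

The likely candidate is Pichia's yellow pigment, which adheres to secreted nanobodies, probably through mixed hydrophobic and polar contacts. If it behaves similarly here, further salt washes would merely waste time.

The next trial should use LDAO, which frees immobilized nanobodies of pigment without noticeable loss, unlike the ineffective Triton X-100. Wash a small portion of loaded beads with 20 bed volumes of 1% LDAO, then 30 without detergent, and elute beside an untreated portion. Neither this fragment nor these beads are proven with the method, so compare antigen binding and look for protein in the wash. Success would mean undiminished binding and no detectable absorbance across 350–500 nm.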